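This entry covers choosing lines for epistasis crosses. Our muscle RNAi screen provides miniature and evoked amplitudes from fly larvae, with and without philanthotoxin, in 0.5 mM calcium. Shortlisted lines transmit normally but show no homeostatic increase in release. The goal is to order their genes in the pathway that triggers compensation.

Compensation that is absent in low calcium can be complete at physiological calcium, even in muscle knockdowns with normal baselines.

1. Before crossing, retest lines and controls, treated and untreated, at 1.5 mM with unchanged magnesium. Use voltage clamp, because large potentials sum nonlinearly.
2. Divide mean evoked by mean miniature amplitude. A rise with treatment shows compensation.
3. Treat at 0.3 mM, then record immediately at 1.5 mM, to separate induction from expression.
4. Analyze lines that fully compensate after this switch separately, because their trigger probably works.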